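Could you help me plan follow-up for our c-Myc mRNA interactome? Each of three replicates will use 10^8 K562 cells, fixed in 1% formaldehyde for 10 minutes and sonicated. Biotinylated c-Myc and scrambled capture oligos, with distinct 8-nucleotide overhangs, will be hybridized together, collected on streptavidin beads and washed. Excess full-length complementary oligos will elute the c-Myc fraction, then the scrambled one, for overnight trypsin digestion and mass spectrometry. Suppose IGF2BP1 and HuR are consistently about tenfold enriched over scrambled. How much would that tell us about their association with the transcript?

The first consideration is whether release could leave crosslinked complexes on the beads. An eight-nucleotide toehold with excess full-length complement drives displacement efficiently, and fixation precedes probe addition, so the probes are not crosslinked to the target. Incomplete release would mainly reduce yield, while late leakage into the scrambled fraction would shrink the ratio. Neither creates tenfold enrichment.

Elution order could work the other way, because loosely held background leaves preferentially in the first fraction. After thorough washing, however, successive eluates should carry broadly similar background. A tenfold difference is unlikely from this alone, particularly if ordinary contaminants sit near a ratio of one.

The result would therefore be good evidence that IGF2BP1 and HuR associate with c-Myc RNA in these cells, consistent with their established binding to its coding-region stability determinant and AU-rich 3′ UTR, respectively. It would not establish direct contact, occupancy, function or preference over other mRNAs, since formaldehyde preserves indirect contacts and the scrambled probe captures little RNA. For follow-up, confirm selective c-Myc recovery by RT-qPCR of both eluates, test direct binding by UV-crosslinked immunoprecipitation, and measure transcript half-life after depleting each protein.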